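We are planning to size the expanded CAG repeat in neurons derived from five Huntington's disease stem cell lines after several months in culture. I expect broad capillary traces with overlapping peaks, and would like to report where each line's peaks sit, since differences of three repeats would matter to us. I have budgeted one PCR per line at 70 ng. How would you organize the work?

Measure your reaction-to-reaction scatter first. In R6/1 mouse striatum, individual peaks shift somewhat between PCRs at similar input. My own hunch is that few templates really amplify, and your neurons might behave likewise.

Amplify one expanded extract six to eight times independently, then size and fit everything identically. If peaks recur with scatter well under three repeats, keep single reactions and spot-check. Otherwise, I'd experiment with at least three to five PCRs per line, reporting each peak's mean, spread and recurrence, or give only expansion averaged across lines. Add eight reactions to your budget now.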